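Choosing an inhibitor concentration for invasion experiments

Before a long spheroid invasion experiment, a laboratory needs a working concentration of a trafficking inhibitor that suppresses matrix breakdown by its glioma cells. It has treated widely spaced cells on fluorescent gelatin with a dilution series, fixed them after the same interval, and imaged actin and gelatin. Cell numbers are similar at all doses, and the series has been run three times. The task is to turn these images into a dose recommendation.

Most people would first fit one curve to degradation beneath cells, or to total degradation per cell. Either can suggest the wrong dose. Protease released on vesicles can digest distant gelatin, and this activity may respond much more strongly than local digestion. The first curve misses it, and the second blends the two responses.

Make a filled actin mask and count spots blind on each side of its boundary. Plot inside spots per degrading cell against dose, alongside the percentage of cells degrading. Separately plot outside spots divided by cell-free area, using a coverslip without cells as background. Where spots merge, use degraded area in each compartment.

A drug that slows crawling also reduces abandoned footprints. Track treated and untreated cells on the same gelatin, because speeds on another coating may not carry over. Unchanged speed argues against reduced travel, but test conditioned medium for protease before claiming reduced secretion.

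Choose the lowest dose that suppresses both activities, or state which one persists. Evidence on how far they diverge comes from few cell lines, so let your own curves decide.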